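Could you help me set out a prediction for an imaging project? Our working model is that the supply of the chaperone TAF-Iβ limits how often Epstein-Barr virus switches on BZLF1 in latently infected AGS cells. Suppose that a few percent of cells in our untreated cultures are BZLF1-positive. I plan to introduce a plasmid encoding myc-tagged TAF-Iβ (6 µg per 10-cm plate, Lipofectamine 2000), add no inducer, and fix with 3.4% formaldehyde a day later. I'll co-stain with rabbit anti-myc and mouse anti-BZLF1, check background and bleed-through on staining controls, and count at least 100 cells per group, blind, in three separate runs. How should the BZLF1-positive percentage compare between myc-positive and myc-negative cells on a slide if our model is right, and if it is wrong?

Let's start with what limiting supply means: cells given extra TAF-Iβ should switch on BZLF1 more often, and a day allows time for both proteins to appear. Their myc-negative neighbours give us the baseline.

Could transfection stress produce the same pattern? Both groups share the lipid and medium, and many myc-negative cells also take up DNA without expressing it detectably. The remaining difference is heavier plasmid load and protein production, which would have to trigger several extra cells per hundred to mimic a clear effect. We have no particular reason to expect that from a small tag and a day's expression, though an unrelated myc-tagged nuclear protein would check it before we claim specificity.

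We should also size up the counts. At roughly 3%, 100 cells give us three positives, so a doubling would be hard to see. Counting nearer 1,000 per group would resolve it.

If our model is right, we expect a higher BZLF1-positive percentage in myc-positive cells, with myc-negative cells staying near a few percent. The model doesn't fix the size of the rise, and most expressing cells may stay latent. If supply isn't limiting, we expect about the same low percentage in both groups, although TAF-Iβ could still be necessary for reactivation.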